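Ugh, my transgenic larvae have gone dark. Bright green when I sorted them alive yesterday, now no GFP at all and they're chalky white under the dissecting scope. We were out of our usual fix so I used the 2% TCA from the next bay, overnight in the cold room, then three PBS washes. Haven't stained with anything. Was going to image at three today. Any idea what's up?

It's the TCA, I'm afraid. It denatures GFP and precipitates tissue proteins, which explains both the darkness and the chalky look. More washing won't bring useful fluorescence back, so these larvae won't give you a GFP image today.

- Your best bet for three o'clock is live siblings. Anaesthetise them in about 0.016% tricaine and mount in 1 to 1.5% low-melting agarose, cooled until just lukewarm.
- If you need fixed samples, borrow 4% PFA or dilute methanol-free 16% formaldehyde in PBS. Fix fresh larvae for 1 to 2 hours at room temperature in the dark, wash three times, and check one for fluorescence before mounting the rest.
- Keep the TCA batch in PBS at 4°C, because the GFP protein is still there and should stain well with an antibody. Try a few with a polyclonal anti-GFP that recognises denatured protein, at about 1:500 in blocking buffer with 0.5% Triton for one or two nights, then secondary overnight. Include a GFP-negative control if you have one, and clear in 70 to 80% glycerol to reduce the opacity. If they're zebrafish aged three days or more and you only need brains, TCA lets you free these before staining: test a few in 1 mg/ml collagenase for 10 to 20 minutes, then wash and swirl gently until the bodies fall apart.

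If there are no spare larvae, start the antibody today, move your booking back three or four days, and set up a cross tonight as insurance. Freezing some PFA aliquots at -20°C will cover you next time.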